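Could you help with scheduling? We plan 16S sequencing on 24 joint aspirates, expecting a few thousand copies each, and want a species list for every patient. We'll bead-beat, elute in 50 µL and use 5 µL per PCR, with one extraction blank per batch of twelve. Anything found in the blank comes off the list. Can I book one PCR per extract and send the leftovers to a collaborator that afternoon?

Most people would worry about tough Gram-positive cells escaping lysis, but your bead-beating addresses that. What affects your calendar is that one small portion of the background is being asked to represent every other portion.

When something is so dilute that a pipetted volume holds about one molecule or fewer, some tubes receive it and others don't. Most bacterial species contaminating reagents are that scarce. Your blank will catch one assortment and each aspirate another, with little patient-derived template to drown it out. Subtraction would leave you reporting skin and mouth bacteria that were never in the joint.

Since absence from the blank cannot establish that a species is real, keep the extracts until you have seen the data. In the first run, divide each blank into about five reactions before PCR, and check that they share a dominant contaminant. If they do, remove clusters under 50 reads and list the five leading contaminants in each blank. Whichever of those is most abundant in a given aspirate sets that aspirate's benchmark. Accept species above it and omit those below about 20% of it. Report the ones between as likely, provided no blank contains them.

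Then reserve a second PCR and sequencing slot. Any low-load aspirate without a consistent benchmark will need replicate PCRs, from which you keep only species that recur and that the controls don't explain. Ship the leftovers after that.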